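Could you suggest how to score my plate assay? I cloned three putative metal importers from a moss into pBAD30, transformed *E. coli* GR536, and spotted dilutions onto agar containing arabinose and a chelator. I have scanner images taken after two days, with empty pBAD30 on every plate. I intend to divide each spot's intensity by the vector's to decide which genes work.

Hold off on that ratio, because its denominator may be artificially low. GR536 contains prophage ϕ80, and intact pBAD30 encourages it to lyse the cells. Simply interrupting the cloning site eases this. A late scan cannot reveal lysis in your starter cultures, and how much it affects growth on agar is uncertain.

First, repeat the plates with plasmid-free GR536 and a non-transporter insert, ideally adding inactive versions of your importers. Include metal-supplemented agar. If the irrelevant insert also beats empty vector, that advantage says nothing about import.

Next, follow the same strains in limited and replete broth at six-minute intervals. On linear axes, look for a pause or fall before OD600 reaches about 0.25. Spin down samples there and spot tenfold supernatant dilutions on sensitive and matched Δ*fhuA* lawns. Plaques on the sensitive lawn alone are consistent with ϕ80.

Finally, score against an insert-bearing control that tracks the plasmid-free host without collapsing. Take forward genes whose benefit is specific to metal restriction, and confirm them by measuring uptake.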